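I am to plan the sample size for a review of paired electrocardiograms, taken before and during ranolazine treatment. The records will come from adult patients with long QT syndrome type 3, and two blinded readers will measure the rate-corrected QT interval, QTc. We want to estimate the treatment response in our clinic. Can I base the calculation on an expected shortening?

I'm predicting a net response from a blocker's advertised action. That can fail when the blocker also reaches something else feeding the readout. Catalase, added to honey to remove peroxide, can also weaken a second antibacterial ingredient, so its effect isn't peroxide's alone.

For my prediction to reverse, an opposing action would have to outweigh late sodium current block. That is presumably what happens in mouse ventricular myocytes, where 30 µM ranolazine prolongs the action potential despite negligible IKr, its usual potassium off-target, while the more selective eleclazine shortens it.

But these records are human. The repolarizing currents differ, and ranolazine is known to shorten QTc in this very syndrome. I'll plan for shortening, use the smallest clinically useful decrease and the standard deviation of within-patient differences, and do the ordinary paired calculation.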